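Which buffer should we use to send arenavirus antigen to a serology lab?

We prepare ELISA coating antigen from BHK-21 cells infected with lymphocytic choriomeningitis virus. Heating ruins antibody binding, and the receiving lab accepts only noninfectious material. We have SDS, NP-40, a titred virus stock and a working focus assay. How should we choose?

Most people would pick SDS and confirm that it kills the stock. Neither harshness nor that test predicts what happens in cells. With hantaviruses, unheated 1% SDS can leave monolayers infectious where 0.5% NP-40 leaves nothing detectable. That ranking may not hold for arenaviruses, so test each buffer on your largest load of infected cells. Remove the detergent, passage the material on fresh cells, and run your focus assay, confirming that saline-treated and low-dose spiked controls grow. Discard any buffer that gives a single positive, and obtain biosafety clearance before shipping.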